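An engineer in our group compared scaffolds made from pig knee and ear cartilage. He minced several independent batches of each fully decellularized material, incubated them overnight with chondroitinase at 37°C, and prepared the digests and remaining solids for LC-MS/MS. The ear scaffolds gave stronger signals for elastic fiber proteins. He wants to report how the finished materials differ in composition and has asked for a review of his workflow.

The workflow is appropriate, and he can continue with his comparison. A warm overnight incubation deserves attention when cartilage contains living chondrocytes and the aim is to learn what they held in the animal. Those cells react as their surroundings change, making some proteins and degrading others. Light fixation ahead of the enzymes is meant to halt that reaction.

His starting material was decellularized. Nothing in the tube could mount a stress response, and the matrix of the finished scaffold is exactly what he wants to describe. Paraformaldehyde would only add crosslinks to material that is already difficult to extract.

He should make the usual checks that both materials dissolved comparably, exclude the added enzymes from the protein list, and allow for hydroxyproline when searching for collagen peptides. He can then compare normalized log2 intensities, treating each independent batch as a replicate and controlling the false discovery rate. If the elastic fiber proteins remain higher, he should report them as a difference between the scaffolds.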